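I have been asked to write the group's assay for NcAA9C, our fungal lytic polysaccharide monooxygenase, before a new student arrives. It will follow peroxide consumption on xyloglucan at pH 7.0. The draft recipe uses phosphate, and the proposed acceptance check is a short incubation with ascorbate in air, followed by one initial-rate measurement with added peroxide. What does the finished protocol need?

My first edit is the buffer. Phosphate makes this enzyme's reduction by ascorbate roughly ten times slower than in MOPS, and it brings inactivation forward. I cannot rely on either proposed check to catch that. Each reduction buys several cleavages, so the starting rate on plentiful xyloglucan stays the same, and an incubation in air can hide slow reduction too.

I want the student to record three separate things. For reduction, I'll specify anaerobic stopped-flow fluorescence with 10–200 µM ascorbate. For initial rate, I'll use the electrode with 0.1 M KCl, 50 nM enzyme, 4 g/L xyloglucan, and 100 µM each of peroxide and ascorbate. For lifetime, the same recording must continue until it levels off. If it flattens early, the student adds fresh enzyme, and a restart means the original enzyme died.

I shouldn't describe MOPS as inert, but it gives this enzyme faster reduction and a longer life. I'll write in 50 mM MOPS at pH 7.0 and require all three readouts before anyone substitutes another buffer.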